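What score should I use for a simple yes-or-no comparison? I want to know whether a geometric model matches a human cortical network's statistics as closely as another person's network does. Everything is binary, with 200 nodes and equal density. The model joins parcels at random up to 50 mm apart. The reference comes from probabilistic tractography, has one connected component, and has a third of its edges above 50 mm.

Best answer: The standard score, max(KS), takes the worst distributional mismatch among degree, clustering, betweenness and edge length. Like any summary without locations, it can flatter a model. It is especially lenient about misplaced long edges, despite their effect on hubs, so a pass can be deceptive.

Your model can't pass, though. Its cumulative length distribution reaches one at 50 mm, where the reference has reached two thirds, so max(KS) must be at least a third. Real pairs score around 0.1, and any overlooked errors would only strengthen the rejection. Use max(KS), report it beside your between-person values, and answer no.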